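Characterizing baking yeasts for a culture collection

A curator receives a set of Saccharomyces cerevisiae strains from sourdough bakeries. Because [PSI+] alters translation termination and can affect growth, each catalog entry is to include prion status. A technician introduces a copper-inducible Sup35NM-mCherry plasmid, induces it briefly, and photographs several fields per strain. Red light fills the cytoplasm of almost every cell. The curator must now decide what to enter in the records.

Entering "[psi-]" could mislabel every prion carrier in the set. Strains that harbor [PSI+] ordinarily give much the same picture with this fusion. Proteolysis is the suspected reason: it consumes the full-length reporter and leaves fragments that fluoresce but cannot be recruited to aggregates. The correct entry is "undetermined" until the following procedure is complete.

First, and most importantly, change to Sup35NM-GFP or, where red is required, Sup35NM-TagRFP-T. Removing PEP4 or PRB1, or adding MG132, does not repair the mCherry assay.

Second, carry authenticated [PSI+] and [psi-][pin-] strains through the procedure with the identical construct and inducer, for example 50 µM copper sulfate. Induce only as long as the positive standard needs to develop clear foci. A diffuse positive standard voids all negative results.

Third, divide the number of cells with foci by the number of fluorescent cells examined, and judge each strain against both standards. Keep rings and rods out of this count and record them separately, as they suggest aggregation arising anew in [psi-][PIN+] cells.

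Fourth, obtain independent evidence. Semi-denaturing agarose electrophoresis detects SDS-resistant Sup35 and suits unmarked baking strains. Where a suitable nonsense marker exists, test for loss of suppression after three passages on 4 mM guanidine hydrochloride.

To investigate a doubtful reporter, prepare non-denaturing glass-bead lysates of both standards, mix with room-temperature SDS buffer, and run SDS-PAGE without boiling. Image fluorescence across the entire gel. In the positive standard, little signal in the wells and prominent fragment bands, compared with the GFP fusion, implicate cleavage. Immunoblots cannot distinguish dark fragments from fluorescent ones, and a fusion's ability to induce [PSI+] does not prove that it can display existing aggregates.

This caution applies to overexpressed Sup35NM tagged at its C terminus through a two-residue linker. The protease is unidentified, and other mCherry fusions must be judged by their own positive controls.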